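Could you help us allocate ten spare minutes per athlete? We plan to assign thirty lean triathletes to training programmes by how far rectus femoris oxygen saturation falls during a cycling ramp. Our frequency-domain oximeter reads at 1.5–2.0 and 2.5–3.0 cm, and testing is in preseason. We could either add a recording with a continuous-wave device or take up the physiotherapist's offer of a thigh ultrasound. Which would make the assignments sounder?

Ask whether anything could fool both pairs and the extra device at once. They all look through the same tissue, and an obstacle common to several tests gives them a common error. Two different antibodies, for instance, can both miss a protein in tissue sections, possibly because its shape conceals it. It takes a denatured extract to show that the protein is there.

For you, the likely obstacle is fat. Multi-distance slopes are nearly immune to thin skin pigment, but even a triathlete's few millimetres of fat lie within both sampled volumes. Since fat desaturates less than muscle, both pairs probably understate the fall, and both types of instrument are susceptible. However well they agreed, you might be prescribing training partly by skinfold.

Take the ultrasound, and have fat thickness measured exactly where the probe goes. For each pair, plot the fall from light pedaling to exhaustion against thickness and fit a line. A downward slope supports dilution, provided sex or fitness doesn't explain it. Then sum oxygenated and deoxygenated hemoglobin for each pair, since a larger total at the longer separation points to layered tissue. There is no established correction factor, so if falls depend on thickness, judge each athlete against others with similar fat cover.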